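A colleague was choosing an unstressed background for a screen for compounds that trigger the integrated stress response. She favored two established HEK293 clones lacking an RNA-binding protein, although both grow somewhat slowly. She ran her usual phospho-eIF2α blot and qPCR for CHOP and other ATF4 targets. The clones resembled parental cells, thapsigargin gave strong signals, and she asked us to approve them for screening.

Measure baseline ATF4 translation before approving either clone. Her markers can miss mild, longstanding activation, however well they detect thapsigargin.

She should express a red protein behind ATF4's two upstream open reading frames, alongside GFP from a separate, identical promoter. Using flow cytometry on four days, she should divide each median per-cell red/GFP ratio by that day's parental vehicle median. Values consistently above 1 in both clones, lowered by both ISRIB and re-expression, indicate an already stressed background. No validated cutoff exists, so she must check daily scatter and exclude falling GFP.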